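Dear student,

Antibody staining of huntingtin is meant to show where the protein collects in a cell. Some antibodies draw its clumps as hollow rings, yet another can light up their centres. The first antibody's site is probably less available inside, though nobody knows the molecular reason.

Something similar troubles the test for GPI lipid anchors, which normally draw a protein into a detergent layer. Part of an aggregated protein remains in the water as though it had no anchor, probably with its lipid tucked away. Unfolding it beforehand corrects this.

Both methods can report something missing when it is merely unrecognisable. With that in mind, here is your plan.

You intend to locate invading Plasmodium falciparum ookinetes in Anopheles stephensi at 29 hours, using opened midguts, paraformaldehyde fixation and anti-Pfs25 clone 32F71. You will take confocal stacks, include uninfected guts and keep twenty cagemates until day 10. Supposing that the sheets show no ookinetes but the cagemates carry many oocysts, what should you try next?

Your evidence of absence would come from a single binding site in a treated specimen, and a spoiled site gives the same darkness as a missing target. The blank sheet would be your hollow ring, with fixation doing the hiding. Those later oocysts must come from ookinetes that crossed the gut, so repeating the feed would probably just waste mosquitoes.

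Clone 32F71 apparently cannot recognise ookinetes after paraformaldehyde, probably because its site is reshaped, and uninfected guts can't tell you so. I know of no established rescue comparable to unfolding an aggregate.

Collect blood-filled guts at 28–32 hours instead, and follow each parasite through complete, Giemsa-stained series of 2 µm sections. If you must have sheets, validate a different antibody on known infected material. Save 32F71 for unfixed guts bearing early oocysts, or for acetone-fixed bloodmeal smears.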